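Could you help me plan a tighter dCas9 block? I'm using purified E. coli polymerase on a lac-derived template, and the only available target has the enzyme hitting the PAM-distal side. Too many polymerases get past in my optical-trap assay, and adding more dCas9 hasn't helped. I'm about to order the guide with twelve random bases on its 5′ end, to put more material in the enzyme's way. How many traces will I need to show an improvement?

Change the order first, because that tail will probably make the leak worse. Polymerase rezips the DNA behind the departing guide, removing the RNA from its 5′ end, and loose bases probably help this begin. Extra dCas9 cannot prevent that eviction.

1. Design a 5′ inverted repeat of six or seven nucleotides that pairs with the displaced DNA strand at the PAM-distal end, bridging the bubble. Expect read-through to fall from roughly four in ten to around one in ten.

2. Include your present guide and a noncomplementary tail of the repeat's length. The evidence on unpaired tails is slim, so this control tests whether pairing is what helps at your site.

3. Keep chase time and GreB identical, and size the experiment from a pilot. Across chambers, you need about 100 collisions per guide to separate 40% from 60%, and about 390 to separate 40% from 50%.

4. Correct for empty templates, polymerases that never restart, and spontaneous protein loss, measured for each guide.

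5. Confirm bridging by checking that most unzipping traces lose the PAM-distal force dip, then verify the tighter block by bulk run-off.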